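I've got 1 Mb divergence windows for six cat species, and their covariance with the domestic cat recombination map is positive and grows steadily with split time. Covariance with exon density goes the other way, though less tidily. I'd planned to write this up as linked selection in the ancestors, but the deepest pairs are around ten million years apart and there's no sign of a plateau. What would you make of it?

My bet is mutation rate variation or GC-biased gene conversion. Ancestral linked selection contributes a roughly fixed covariance, given similar ancestral population sizes, whereas substitution rate differences accumulate with time. Direct purifying selection would likewise explain the growing negative covariance with exon density.

1. Mask exons and conserved elements, which should weaken the exon trend.
2. Remove CpGs, then count only A/T and G/C swaps, which gene conversion doesn't favour. Scale by mean divergence for comparison. A persisting recombination trend suggests mutation.
3. Regress covariance on split time, bootstrapping the same genomic blocks across all pairs, since they share branches. The slope reflects rate variation, while the intercept approximates the ancestral contribution.
4. Repeat on each chromosome's middle half, varying the cutoff. Rapidly diverging ends can hide a negative interior recombination trend, possibly from more efficient purifying selection. This may not hold in cats, so check the sign and report both results.

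I'd write it up as substitution rate variation, adding linked selection if the intercept supports it.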